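A zinc-finger protein preparation can glow brightly from its fluorescent tag, run at the correct size, and still select no recognizable motif from a DNA library. Why such preparations fail is unknown. What carries over to other fields is that confirming production sets a lower bar than confirming activity.

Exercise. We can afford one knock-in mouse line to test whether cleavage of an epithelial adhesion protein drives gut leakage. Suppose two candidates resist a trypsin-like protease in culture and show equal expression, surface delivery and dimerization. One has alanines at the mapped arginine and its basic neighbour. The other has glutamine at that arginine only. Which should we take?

Solution. The apparent tie comes from preliminary tests, which cannot separate candidates that differ at a later stage. Surface delivery and dimerization are our glow and band, while supporting the intestine is our motif. Assuming equal function would favour the double change as free insurance, yet any leakage it caused would masquerade as failed rescue.

Choosing requires knowledge that the analogy cannot supply. In this protein, two alanines can yield null-like mice, possibly through structural harm or overly complete blockade, whereas glutamine alone stops nearly all excess cleavage with milder defects. Take the single change at the mapped P1 arginine. Because it may still be partly defective, measure homozygote survival, histology and permeability against wild type and both knockouts, substrate and protease. Use it for rescue only if it does not resemble the substrate knockout.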